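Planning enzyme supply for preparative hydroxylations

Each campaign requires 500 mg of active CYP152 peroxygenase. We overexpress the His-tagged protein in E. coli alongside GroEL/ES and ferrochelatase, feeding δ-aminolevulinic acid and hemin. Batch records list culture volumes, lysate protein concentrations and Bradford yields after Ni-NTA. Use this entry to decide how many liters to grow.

1. Run a pilot, because Bradford yields include heme-free enzyme, often about half despite supplementation.
2. Incubate its clarified lysate for 16 hours with 0.02 mg hemin per mg total protein. Empty enzyme takes up heme, giving roughly 50% more holoenzyme.
3. Centrifuge, purify and desalt to remove precipitate and excess hemin.
4. Measure heme per enzyme, expecting about 75% occupancy. Check activity against an untreated aliquot, since experience covers few enzymes.
5. Divide 500 mg by the holoenzyme yield per liter, because only holoenzyme catalyzes. Treat production batches identically.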